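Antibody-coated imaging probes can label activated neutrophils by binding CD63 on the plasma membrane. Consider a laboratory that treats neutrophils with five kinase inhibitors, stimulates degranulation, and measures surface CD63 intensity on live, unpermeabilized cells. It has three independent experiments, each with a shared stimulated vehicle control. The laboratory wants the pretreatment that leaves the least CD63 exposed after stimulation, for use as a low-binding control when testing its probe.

Rank the inhibitors directly on stimulated surface CD63. Within each experiment, divide each treatment's intensity by the stimulated vehicle value, then average the ratios and choose the lowest, treating differences within noise as ties.

Cargo assays and separate resting baselines become necessary when CD63 stands in for granule release, because it can persist after secretion stops and inhibitors can shift its resting level. Here, exposed CD63 is itself the quantity wanted. The probe binds it whichever vesicle delivered it, and a lower resting level serves the purpose too. The existing comparison is sufficient.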